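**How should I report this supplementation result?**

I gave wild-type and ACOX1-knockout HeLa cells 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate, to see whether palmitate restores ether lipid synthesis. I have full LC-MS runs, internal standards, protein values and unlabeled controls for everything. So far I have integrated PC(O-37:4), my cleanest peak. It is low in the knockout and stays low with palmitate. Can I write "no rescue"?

**Best answer:** Integrate PE(O-39:7) before deciding. When peroxisomal beta-oxidation is missing, palmitate can restore ether PE almost completely while ether PC stays flat. It also markedly lowers wild-type ether PC labeling, so don't pool the classes.

Calculate (marker area / PE(14:0/14:0) area) × standard amount / mg protein, then subtract the matching unlabeled value. Rescue means that this number rises in your knockout. Compare it with both untreated and palmitate-treated wild type, and report PC(O-37:4) separately. The evidence for this split is limited, so check that other labeled ether PEs agree.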